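Landmark scoring is meant to tell us how accurately software aligns brain sections to an atlas. An expert marks matching points, and we measure how far apart they land. But her own errors enter that distance, and can make the software look much worse than it is.

Now consider finding RNA-binding proteins by crosslinking them to RNA and collecting the complexes. Unbound protein tags along, beyond what a separately extracted control reveals, so binding is overstated. Both methods measure a sum and report it as one of its terms.

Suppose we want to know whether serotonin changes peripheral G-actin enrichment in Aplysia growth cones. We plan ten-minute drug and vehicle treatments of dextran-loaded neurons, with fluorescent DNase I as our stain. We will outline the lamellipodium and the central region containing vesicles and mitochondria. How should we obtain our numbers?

DNase I brightness is also a sum, even after division by dextran. Monomer is the term we want, while filament pointed ends and mitochondria correspond to the expert's errors and the unbound protein. Their contribution appears largest centrally, on limited evidence, so the plain ratio probably understates peripheral enrichment. If treatment shifted mitochondria, we could mistake that for a monomer response.

We therefore measure the unwanted terms under both treatments. For each, fix about a dozen cones directly, and extract a dozen living sisters for 3–5 minutes in stabilizing buffer with 1% Triton, phalloidin and taxol before washing and fixing. Stain all with 5 µg/mL DNase I. Calculate enrichment from the fixed-first dextran ratios, and report beside it each region's extracted DNase I signal as a fraction of its fixed-first signal.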